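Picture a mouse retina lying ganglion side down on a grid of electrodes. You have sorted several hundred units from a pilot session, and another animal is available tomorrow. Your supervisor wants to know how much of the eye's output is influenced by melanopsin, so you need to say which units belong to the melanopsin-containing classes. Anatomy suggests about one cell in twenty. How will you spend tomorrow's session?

A quick count under synaptic blockers would come out around threefold too low, and would probably describe mainly M1 cells. Other types have small melanopsin currents that seem to boost firing driven by synapses. Take away that drive and you have nothing to see.

So you will ask twice, and one yes is enough. Why not insist on two? Cells that respond under blockade usually fail the other test, probably because bright light leaves them firing persistently or in depolarization block.

Tonight, design two spectra, one strong and one weak for melanopsin, that look identical to both cone opsins. A red-cone knock-in makes this easier. Make even the weak one transiently saturate rods, or rod differences will fool you.

Tomorrow, dark-adapt for 90 minutes and leave the drugs out. Interleave the spectra, ten steps each, 10 s on and 80 s dark. Look for extra firing to the strong spectrum in the last 5 s or the following 10 s, using a t-test at p < 0.0025. There must be no equivalent increase in the first half second. That moment belongs to rods and cones, so widespread differences there suggest mismatched or dim lights.

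Now add 80 µM DNQX and 130 µM DL-AP4, and see that 500 ms flashes stop working. Give ten 10 s steps of 460 nm light, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Move a 10 s window from onset until 15 s after offset, and test its peak against the preceding 10 s, again at p < 0.0025.

Merge your lists. Blockade positives are probably M1-enriched, spectral-only units are putative non-M1, and the rest have no detected input, although M5 cells may hide there.

Finally, labs disagree about how well this works, so try it yourself in melanopsin knockouts. Perhaps a third of your positives could be false, even if your total matches the anatomy.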